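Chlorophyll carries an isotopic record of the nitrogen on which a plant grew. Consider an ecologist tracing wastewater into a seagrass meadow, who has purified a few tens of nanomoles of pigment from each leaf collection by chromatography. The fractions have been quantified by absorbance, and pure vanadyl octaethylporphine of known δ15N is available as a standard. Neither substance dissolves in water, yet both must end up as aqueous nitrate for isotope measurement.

The most important choice is the alkalinity of the oxidant. Persulfate in strong base converts nearly all the nitrogen in dried vanadyl octaethylporphine to nitrate without ultraviolet pretreatment, so insolubility alone does not predict a poor digestion. Weakly basic formulations can perform badly, probably because the breakdown of 0.05 M persulfate removes about 0.1 M hydroxide. Although this explanation is unproven, a yield quoted for such a formulation should never be used to size aliquots for a stronger one.

Begin by dissolving 1.35 g of recrystallized potassium persulfate and 2.0 g of sodium hydroxide per 100 mL, giving 0.05 M and 0.5 M, respectively. Calculate the pigment needed as one quarter of the desired nitrate. A 32 nmol target thus takes 8 nmol of pigment, whereas budgeting for one-tenth recovery would spend 80 nmol of scarce material.

Next, prepare paired splits of both the standard and representative leaf fractions. Expose one of each pair to ultraviolet light for six hours in dichloromethane. Evaporate all splits to dryness in combusted vials, add about 1 mL of reagent, and close tightly. Autoclaving at 120°C for 55 minutes is a sensible first cycle. Take blanks through every operation and keep solvent volumes small, because solvents can be the largest source of stray nitrogen.

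Determine nitrate by chemiluminescence and calculate recovery as (nitrate − blank)/(4 × pigment), with all amounts in moles. If the standard falls short, examine the hydroxide concentration before anything else. Then measure δ15N by the denitrifier method, looking for the standard to lie within about 0.4‰ of its elemental analyzer value.

Support for skipping irradiation is slender and does not extend to natural extracts, other metal complexes, or much heavier organic loads. The ecologist should therefore keep irradiating seagrass chlorophyll unless its own paired splits agree in recovery and isotope ratio.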